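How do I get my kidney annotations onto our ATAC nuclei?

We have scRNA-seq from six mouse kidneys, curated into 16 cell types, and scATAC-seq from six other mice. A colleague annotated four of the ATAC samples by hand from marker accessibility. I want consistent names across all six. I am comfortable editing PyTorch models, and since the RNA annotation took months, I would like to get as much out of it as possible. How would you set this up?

Best answer: Save those labels until integration is finished. Run GLUE without supervision on RNA counts and ATAC peak counts, with a prior graph linking peaks to genes. Then give each ATAC nucleus the majority label of its 30 nearest RNA neighbors in the embedding.

You could easily attach a cell-type classifier to the latent layer, but that usually fails to improve transfer. In GLUE, expect it to lower accuracy, even for types present in both assays. The RNA clusters may look sharper while the ATAC calls get worse. Possibly the label loss emphasizes distinctions that chromatin does not follow, although that explanation is untested.

Your hand annotations let you check this in kidney. Train with loss = original loss + λ × RNA cross-entropy, including λ = 0, with the same seeds and neighbor vote throughout. Pick λ on two annotated mice, then measure mean per-type recall over shared types on the other two. Keep the classifier only if it beats λ = 0 by more than the spread between runs.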